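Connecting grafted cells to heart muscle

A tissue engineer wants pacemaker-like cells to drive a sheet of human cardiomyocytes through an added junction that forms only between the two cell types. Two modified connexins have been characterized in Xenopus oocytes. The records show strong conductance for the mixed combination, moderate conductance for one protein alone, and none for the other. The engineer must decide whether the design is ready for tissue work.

Such records come from injecting frog oocytes with RNA, pressing two together and measuring the current between them. They describe gating and rectification well, but reflect the frog cell as well as the protein. A variant that self-couples there may show no detectable self-coupling in mammalian cells. This is sparsely documented and unexplained, so each candidate needs checking before it is rejected or accepted.

Mix HEK293FT populations expressing green and far-red fusions, verify membrane delivery, and measure the percentage of transfected single cells carrying both labels. Run about six replicates against self, partner, Cx36 and Cx43, alongside incompatible controls. For heart tissue, add its other native connexins. Then measure junctional current by dual patch clamp in cells lacking Cx43 and Cx45, with untransfected pairs as the baseline.

These results govern the decision. Keep the design if the partners conduct and both self-pairings remain at baseline, measured precisely enough to exclude leakage that would affect pacing. Rework it if unwanted coupling remains. Finally, confirm in tissue that neither protein has an effect when placed alone in both populations.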